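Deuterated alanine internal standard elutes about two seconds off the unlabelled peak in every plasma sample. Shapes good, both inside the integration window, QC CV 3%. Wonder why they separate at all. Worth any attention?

No, this is the normal deuterium isotope effect, and with good peak shapes and a 3% QC CV you can carry on as you are.

They separate because deuterium is not quite chemically identical to hydrogen. The heavier atom vibrates with a smaller amplitude, so its bond to carbon is on average slightly shorter and less polarisable. That changes the interaction with the stationary phase by a tiny amount, which adds up along the column to a visible shift. Deuterated compounds usually elute a little earlier in reversed phase and on most GC columns, while in HILIC they can come later. The gap tends to grow with the number of deuteriums, and a couple of seconds is unremarkable.

The only way it could matter is if the two peaks sat on the edge of a sharp zone of ion suppression, so that the standard experienced a different matrix effect from the analyte. That is unlikely when the peaks largely overlap. A pooled QC tests precision rather than differences between plasmas, so if you are formally validating the assay, spike a known amount of alanine into six individual plasmas and check that recovery is within about 15% after subtracting the endogenous level. For routine work, a glance at internal standard areas across the batch is enough.

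It helps to give the standard its own expected retention time in the processing method, so that neither peak gets clipped as the column ages. I'd only revisit this if the gap changed noticeably or the standard's response differed systematically between study groups. In that case, alanine labelled with 13C and 15N coelutes essentially exactly and is the straightforward replacement.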